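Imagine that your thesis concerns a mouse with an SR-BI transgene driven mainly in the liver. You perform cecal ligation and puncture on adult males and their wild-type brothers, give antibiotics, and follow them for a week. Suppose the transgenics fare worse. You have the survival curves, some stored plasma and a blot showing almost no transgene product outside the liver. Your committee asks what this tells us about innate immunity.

Answer that the receptor impairs immunity, and you may have mislabeled a hormone shortage. Mouse adrenals stock their cholesterol from HDL. With the liver taking up so much, that stock can be almost gone before you operate, even though the glands barely express your transgene.

So stain adrenal cryosections with Oil Red O, at rest and a day into sepsis, alongside wild-type tissue. Compare corticosterone between the septic groups too. It can rise and still fall short.

Then comes the essential experiment. Divide each genotype into a vehicle arm and an arm given methylprednisolone plus fludrocortisone, starting right after surgery. Why all four? Picture the two steroid curves lying on top of each other. Did the transgenics improve, or did their brothers get worse? Steroids can do either, and only each genotype's own vehicle curve tells you which happened.

If transgenics improve, and their lipid and hormone levels were low, the adrenals probably contributed. If they don't improve, pursue other mechanisms. The evidence here is narrow, so test your own line.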